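Dear colleague,

A score with two ways of rising can reward the wrong one. Software that locates a small image on a tissue slide by mutual information rewards any consistent pairing, even tissue lying on glass. Windows mixing glass and tissue can therefore beat the true position.

Likewise, memory tests often credit people for calling a lookalike picture "new". Forgetting the original produces that answer too, so pictures that seldom come back to mind can appear to be the best discriminated.

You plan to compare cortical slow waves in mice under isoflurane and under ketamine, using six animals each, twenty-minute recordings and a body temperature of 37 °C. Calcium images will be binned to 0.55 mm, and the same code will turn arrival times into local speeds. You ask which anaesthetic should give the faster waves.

Your speed also has a second way of rising, probably because differently directed timing gradients cancel within large pixels. Intricate fronts are your glass, or your forgetting. On limited evidence, isoflurane waves are the less planar, so expect them to gain more, and perhaps to come first even if finer pixels would put them second.

Identical code won't prevent that reversal, and binned planarity won't expose it, since binning makes complex waves look straighter as well as faster. Please save your images at 0.05 mm. Coarsen them in stages to 0.55 mm, repeating detection, and plot speed and planarity against spacing for each anaesthetic. If the speed curves cross, report that the ranking depends on scale.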